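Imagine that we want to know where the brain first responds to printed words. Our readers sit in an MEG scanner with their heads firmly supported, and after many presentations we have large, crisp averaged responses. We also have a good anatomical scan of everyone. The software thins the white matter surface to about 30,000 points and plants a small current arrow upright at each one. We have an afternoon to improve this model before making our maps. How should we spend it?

The field we record arises when many neighboring neurons carry current in the same direction, along columns spanning the gray matter. Our arrows stand in for those columns, yet we drew them by looking only at the floor of the cortex, and columns can lean.

You might suggest measuring that floor more carefully, with every original triangle or an average over each patch. That tilts the arrows about ten degrees. MEG needs something like fifteen to tell the difference, so do not expect the model evidence to rise.

Now use the ceiling as well. Each white vertex w has a pial partner p, provided you keep the same vertices when thinning both meshes. Put the source at w, give it the direction (p − w)/‖p − w‖, and compute the lead fields again. These link vectors tilt the arrows about twenty-five degrees, which clean data can detect.

This has not been widely tested, so fit both models and look for a free energy gain above three. That would show a better account of the recordings, although the true column directions remain unmeasured.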